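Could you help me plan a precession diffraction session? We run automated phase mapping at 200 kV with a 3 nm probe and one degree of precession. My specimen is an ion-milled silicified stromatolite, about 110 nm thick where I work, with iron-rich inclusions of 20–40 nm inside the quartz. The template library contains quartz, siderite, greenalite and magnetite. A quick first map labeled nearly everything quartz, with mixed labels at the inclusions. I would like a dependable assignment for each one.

Your inclusions are much thinner than the foil, so even a 3 nm probe passes mostly through quartz. Precession does not remove that signal, and subtracting a quartz template leaves spots diffracted by both crystals. Fortunately, the beam amorphizes quartz ahead of siderite and greenalite.

1. Finish any texture imaging or valence measurements, since the next steps are permanent, and save a pattern from each target.
2. Begin with an inclusion you can afford to lose, because no dose threshold has been established. Bathe it and the adjacent quartz at normal imaging brightness, condensing slowly if needed but never to full focus.
3. Check diffraction at intervals. Stop once the quartz has become a broad ring near 4 Å and sharp inclusion spots remain. This step matters most.
4. Verify at the same tilt that those spots have not shifted. Newly appearing 2.97 and 2.53 Å reflections suggest decomposition to magnetite.
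5. Remap, and accept greenalite labels only where edge-on plates show the 7.2 Å layers plus the approximately 23 Å superlattice.

If inclusions fade along with their host, seek ones that span a thinner region and use low dose.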